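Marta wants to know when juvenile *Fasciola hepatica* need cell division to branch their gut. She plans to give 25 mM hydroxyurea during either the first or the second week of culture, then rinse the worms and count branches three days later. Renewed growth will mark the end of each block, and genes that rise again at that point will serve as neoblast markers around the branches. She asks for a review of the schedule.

Branch counts and body areas record changes in shape and size, which need not involve new cells. After seven days at this dose, juveniles enlarge by roughly a fifth within three days of washout, although few nuclei take up EdU. Marta's block could thus outlast its intended week. She might credit a branch to renewed division, or blame the first week for a defect caused by continuing arrest or cell loss.

She should give 24-hour EdU pulses at the end of each treatment and three and seven days afterwards, measuring the presumed neoblast markers *nanos* and *ago-2* alongside age-matched untreated worms. If both readouts stay down, a lower dose is the first thing to try. Nobody has pinned down a reversible one, so each dose needs the same check.

Her marker genes can come from a comparison with and without serum, confirmed in situ against a 24-hour pulse. Until labelling and markers both return, she should drop the rebound criterion and interpret each treatment as a block with a known start and an unknown end.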